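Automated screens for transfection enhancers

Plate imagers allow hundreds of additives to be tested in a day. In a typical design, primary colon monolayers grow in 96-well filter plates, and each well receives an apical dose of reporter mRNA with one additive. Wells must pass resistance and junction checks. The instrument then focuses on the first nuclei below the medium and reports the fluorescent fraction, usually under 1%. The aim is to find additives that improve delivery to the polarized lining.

The highest nuclei in a well may belong to unpolarized cells stranded on the monolayer. Quality checks overlook them because the barrier below is sound, yet they can account for much of a rare signal. An additive may therefore score well without improving entry into the lining at all.

Run the imager in confocal mode, covering the full culture height in steps no larger than 1 µm. Define the sheet from nuclear, ZO-1 and cell outline stains, using local landmarks because filters are seldom flat. Review vertical sections through every positive. Cells that sit level with their neighbors and take part in the junctional network are integrated, whereas those above it form a separate tally. Compare additives by the percentage of integrated cells that are positive, pooling replicate wells to approach 100 such positives.

Position at the endpoint does not prove where uptake occurred, since epithelia can extrude cells that received cargo in place. Before rejecting a hit, check whether untreated wells have fewer overlying cells, whether earlier plates show positives inside the sheet, and whether apical washes recover fluorescent cells. How much each process contributes must be established for each system.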